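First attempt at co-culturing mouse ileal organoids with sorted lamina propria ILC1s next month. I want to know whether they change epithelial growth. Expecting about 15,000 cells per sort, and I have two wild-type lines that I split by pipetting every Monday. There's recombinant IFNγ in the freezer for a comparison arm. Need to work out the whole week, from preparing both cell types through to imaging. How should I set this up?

I'd run a four-day co-culture with both cell types in the same Matrigel dome, comparing organoids alone, with ILC1s, with ILC1s plus anti-IFNγ, and with recombinant IFNγ.

1. On Monday, split both lines as usual into plain ENR. Give them two days to reseal, since even low-dose IFNγ can stop freshly broken fragments establishing, which you could mistake for slower growth.
2. On Wednesday, remove Peyer's patches, strip the epithelium with 5 mM EDTA, digest with collagenase and DNase, and enrich on 40/80% Percoll. Sort live CD45+, lineage-negative (CD3, CD5, CD19, Ly6G), CD127+, NK1.1+, NKp46+, KLRG1-negative cells through a 100 µm nozzle into cold medium with serum. An RORγt reporter helps exclude ILC3s.
3. During the sort, gently release the organoids in cold medium, keeping them intact. Combine about 50 with 1,000 ILC1s per well, spin at 300 g for five minutes, and plate in 25 µL Matrigel domes in a warm 48-well plate. Triplicates of both ILC1 arms in both lines take 12,000 cells. Coat tubes and tips with BSA to limit losses.
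4. Give every arm 300 µL ENR with 50 µM 2-mercaptoethanol, 20 ng/mL IL-7, and about 10 ng/mL each of IL-2 and IL-15. Use anti-IFNγ at 10 µg/mL, with isotype in the other ILC1 wells, and try recombinant IFNγ at 0.1 and 1 ng/mL, delayed by at least 90 minutes if replating broke the organoids. Take baseline images.
5. On Friday, replace half the medium, including additives, and freeze the supernatant for an IFNγ ELISA.
6. On Sunday, image whole domes and score survival, area and buds blind. Pulse with 10 µM EdU for an hour, fix in 4% PFA, and stain for EdU, EpCAM and CD45. Avoid running longer, since prolonged IFNγ can deplete stem cells.

If the yield is low, use one line and keep the cell density. If the ILC1s make little IFNγ, add IL-12 and IL-18 to all arms next time. Transwells are useful later for testing contact dependence, but need more cells.

Do a practice sort this month to check recovery, then plan on three independent sorts as your biological replicates.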